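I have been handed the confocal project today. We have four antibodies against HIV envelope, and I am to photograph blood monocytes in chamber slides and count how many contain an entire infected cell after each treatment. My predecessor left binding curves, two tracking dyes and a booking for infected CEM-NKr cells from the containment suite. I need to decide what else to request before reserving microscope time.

I should request infected primary CD4+ T cells as my main targets. Changing the detector does nothing to ease the monocyte's job of enclosing another cell. CEM-NKr cells are bigger than monocytes, which is probably why they can go uneaten even when coated with antibody. I could spend days photographing contacts and wrongly reject all four antibodies.

The smaller primary cells need only be 10–40% p24-positive among viable cells. I will dye the two populations differently, give the targets antibody for half an hour at 37°C, and add three monocytes per target. Three hours is my starting incubation, subject to a pilot.

I need z-stacks and surface CD3 staining to tell enclosed cells from attached ones, and I will not count specks of target dye. My score will be the percentage of monocytes enclosing a whole p24-positive cell, less the same percentage with irrelevant antibody.

The size explanation is unproven, and experience elsewhere is inconsistent. I will therefore keep a few chambers for CEM-NKr and see for myself, using the same monocyte donor.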